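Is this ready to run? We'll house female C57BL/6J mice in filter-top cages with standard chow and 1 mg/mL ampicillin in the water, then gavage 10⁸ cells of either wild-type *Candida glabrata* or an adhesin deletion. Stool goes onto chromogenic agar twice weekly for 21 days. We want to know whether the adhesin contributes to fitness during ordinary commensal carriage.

**Best answer:** Not quite, because one of your conditions relaxes the pressure you want to measure. Fitness depends on who else is present, and a strain that would lose in a full ecosystem can prosper in a depleted one.

Ampicillin alone is enough to disturb the bacterial competitors. A poorly adhering yeast might then multiply fast enough to replace what washes out, and matching curves would persuade you that the adhesin does nothing.

You may not need the drug. Your dose can colonize untreated mice for three weeks, at around 10³ CFU/g in the cecum. I say "can" because this comes from a single facility. In other hands similar doses fall below detection in 2–6 days, and we don't know why.

Test it in your own animal room with wild type, plain water, several cages and separate saline controls. Include undiluted homogenate, and plate the cecum on day 21. At that burden, 0.1 mL from 50 mg in 1 mL gives about five colonies, so use less buffer or more plates. If most mice level off and stay positive, with clean controls, run the mutant without ampicillin and report both burden and fraction positive. Fall back on the drug only if viability and sensitivity checks show that clearance is real.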